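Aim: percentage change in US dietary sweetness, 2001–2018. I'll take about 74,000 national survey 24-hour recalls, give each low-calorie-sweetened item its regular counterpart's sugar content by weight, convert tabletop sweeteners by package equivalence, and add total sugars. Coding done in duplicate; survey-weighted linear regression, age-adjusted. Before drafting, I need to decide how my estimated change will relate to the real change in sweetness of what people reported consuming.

The assumption I'd examine first is that a diet product is as sweet as its regular counterpart. Some are less sweet, but they are formulated to approximate the original, and a constant mismatch affects a percentage change only insofar as the sweetener share of total sweetness changes. Take a rough illustration in which sugars fall from 135 to 110 g a day while sweetener equivalents stay at 15 g. You would estimate a 16.7% decline. If those products were really only 75% as sweet, the decline would be 17.1%. Even if the equivalents rose from 15 to 20 g, the two figures would be 13.3% and 14.5%. Reversing a trend of that size would take both a large mismatch and a huge shift towards sweeteners, which is implausible when sugars supply most dietary sweetness.

The other issue is that grams of sugar are an imperfect measure of sweetness, since lactose is less sweet than sucrose and the food matrix affects perception. Again, the stable part of that error largely cancels in a ratio. A shift from drinks to solid foods leaves some residual error, but the mix would have to change drastically for it to outweigh a clear movement in total sugars.

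I'd therefore expect your estimate to track the real change in sweetness of reported intake in direction and approximate size, probably within a few percentage points. Describe it as the change in sugar-equivalent sweetness, and state whether it is per day, per gram or per calorie, since those can move differently. Make sure the counterpart's value replaces any sugar already in a reduced-sugar item, so that it is counted once. Showing beverages and foods separately, and rerunning with sweetener equivalents scaled by 0.75 and 1.25, will let readers see how little the conclusion depends on the equivalence assumption.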